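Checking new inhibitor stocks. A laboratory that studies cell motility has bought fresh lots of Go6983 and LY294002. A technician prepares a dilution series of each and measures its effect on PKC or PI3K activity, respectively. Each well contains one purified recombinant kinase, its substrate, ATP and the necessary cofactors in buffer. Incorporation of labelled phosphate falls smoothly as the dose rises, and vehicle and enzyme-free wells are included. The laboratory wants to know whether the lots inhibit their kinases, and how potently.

Before attributing a drug effect to a kinase, ask what else in the preparation could produce it. In living cells, these two compounds both reportedly affect L-type calcium channels, through which they could stop a shape change even while correctly suppressing their kinases. Neither repetition nor viability and phosphorylation checks would reveal the mistake. Such experiments need structurally different inhibitors, pathway activators and channel blockers.

These wells, however, contain one purified enzyme apiece, and the readout is that enzyme's own reaction. There is no channel or cellular response between drug and measurement. The loss of signal can be read as kinase inhibition, and the standard calculation applies.

Subtract the enzyme-free background and express each reading relative to vehicle: percent activity = 100 × (sample − background)/(vehicle − background). Use reaction times over which product accumulates linearly. Fit a four-parameter logistic curve against log concentration, and report the IC50 with its uncertainty. State the ATP concentration, because both compounds compete with ATP. The resulting values describe each lot's potency against the enzyme tested.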